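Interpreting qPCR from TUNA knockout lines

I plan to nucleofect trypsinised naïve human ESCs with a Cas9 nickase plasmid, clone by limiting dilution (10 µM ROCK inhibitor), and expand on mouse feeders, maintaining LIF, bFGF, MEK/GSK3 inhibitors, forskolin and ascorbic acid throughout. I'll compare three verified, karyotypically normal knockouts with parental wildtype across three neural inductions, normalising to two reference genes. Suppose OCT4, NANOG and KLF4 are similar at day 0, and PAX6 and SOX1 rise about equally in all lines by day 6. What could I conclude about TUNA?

Let's start with what separates our two groups besides TUNA. The knockouts went through nucleofection and single-cell cloning, and the parental cells didn't, so any effect of that history won't automatically cancel. Could it have pushed the clones towards the primed state, making neural induction easier and hiding a defect?

For that to explain our result, all three clones would need to shift by about the amount that offsets the loss of TUNA. Yet we kept them in naïve medium on feeders throughout, and naïve cells tolerate dissociation well, especially with ROCK inhibitor. We also have a check at day 0. OCT4 says little here, but KLF4 normally falls substantially on priming, and it hasn't. Subtle clonal differences remain possible, but a shift large enough to mask a strong requirement is unlikely.

We might also wonder whether feeder RNA props up that KLF4 signal. That would require primers that amplify the mouse transcript, along with substantial feeder carryover. With ordinary human-specific assays, it is negligible, and it wouldn't explain the induction of both neural markers.

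So we can take the result as it reads: TUNA is not required to maintain these pluripotency markers, or to induce PAX6 and SOX1 by day 6, in this human line under these conditions. Three verified, karyotypically normal knockouts make that a sound negative result for early neural induction. It leaves open modest quantitative effects and roles in later neuronal differentiation or function, which we haven't measured.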